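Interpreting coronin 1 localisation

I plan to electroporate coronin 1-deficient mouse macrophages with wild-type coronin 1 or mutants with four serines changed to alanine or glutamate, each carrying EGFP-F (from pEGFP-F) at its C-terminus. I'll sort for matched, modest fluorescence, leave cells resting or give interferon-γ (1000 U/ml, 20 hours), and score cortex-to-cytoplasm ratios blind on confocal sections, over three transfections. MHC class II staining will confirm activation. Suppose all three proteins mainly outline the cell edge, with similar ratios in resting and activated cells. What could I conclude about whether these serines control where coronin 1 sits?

The comparison assumes that the tag only reports position, so that any effect it has cancels among the three constructs. EGFP-F, however, is a membrane marker. It ends in the C-terminal 20 residues of H-Ras, which direct farnesylation, palmitoylation and delivery to the plasma membrane. Placed at the C-terminus of coronin 1, its CAAX motif remains available for processing, so each fusion gains a lipid anchor that native coronin 1 lacks.

Sharing that anchor does not make its effect cancel. If changing the serines weakened coronin's own cortical binding, the protein would still be tethered at the membrane, which confocal sections cannot resolve from the underlying cortex. The effect is likely to be large, since this signal is sufficient to hold otherwise soluble EGFP at the cell edge, and coronin 1 trimerises, giving up to three anchored tails per complex. Matched expression does not remove the tether, and MHC class II staining shows that the cells responded without showing that the fusion was free to move.

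Similar edge staining would therefore support no conclusion about whether these serines control localisation. It is the expected result of the tag whether they matter or not. The constructs should be rebuilt with ordinary monomeric EGFP or a small epitope tag, or expressed untagged and detected by antibody in the deficient cells. The wild-type construct should first reproduce the distribution of endogenous coronin 1 in normal macrophages, with and without interferon-γ, while EGFP-F alone would show the pattern produced by the anchor. If wild-type protein then relocates on activation, cortical retention of the alanine mutant and displacement of the glutamate mutant at rest would support control by phosphorylation at these sites.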